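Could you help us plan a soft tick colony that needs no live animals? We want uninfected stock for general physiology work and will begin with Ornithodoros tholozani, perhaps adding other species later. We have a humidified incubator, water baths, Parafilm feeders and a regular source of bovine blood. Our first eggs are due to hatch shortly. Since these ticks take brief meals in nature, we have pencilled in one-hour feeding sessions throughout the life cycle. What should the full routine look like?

Keep those sessions for nymphs and adults, but feed the larvae by immersing them in blood overnight. They seem too small to attach and feed through film, so a colony that relies wholly on membranes can stop at its first meal.

1. Date each hatch and keep it unlit at 25°C and 80% relative humidity. Feed between day 14 and day 32.
2. Obtain heparinized bovine blood collected within the past week and shown by PCR to be negative for Borrelia.
3. Dispense 100 µL into a 1.5 mL conical microcentrifuge tube and drop five larvae straight in. Leave it in a water bath at 35°C until morning. The great majority should survive.
4. Take off the blood, give three washes of phosphate-buffered saline, and let the larvae dry on tissue.
5. Give every engorged larva a separate tube, its lid pierced twice and lined with breathable tape, and return it to the incubator to moult. Try the unfed ones again after a week.
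6. Express engorgement and deaths as shares of all larvae immersed, and moulting as a share of those engorged. Nobody has established the best duration, so note the hours and run only a few tubes until you have nymphs.

From then on, feed five ticks of the same stage through Parafilm over 1.5 mL of blood, for an hour at 37°C. Perforate the film with a 23-gauge needle for first-stage nymphs. Coat its tick-facing side with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, evaporating the solvent completely, and keep to one hair donor.

Allow roughly eight months to a year and a half per generation. Pilot immersion separately for any new species, and omit it if the larvae feed well through membranes or moult without a meal.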